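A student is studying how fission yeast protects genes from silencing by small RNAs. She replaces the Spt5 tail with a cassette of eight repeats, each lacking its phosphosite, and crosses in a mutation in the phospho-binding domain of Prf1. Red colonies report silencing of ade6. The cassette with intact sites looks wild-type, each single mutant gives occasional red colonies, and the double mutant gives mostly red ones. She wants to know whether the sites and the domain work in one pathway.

**1. Do these plates establish separate pathways?**

No. Native Spt5 has eighteen repeats, so her strain carries three mutations: lost sites, altered Prf1 and a shortened tail. A long tail can buffer the combined defect, and shortening it can turn epistasis into strong synergy.

**2. Why doesn't the normal-looking cassette control settle this?**

It tests shortening only while everything else works. Even a phosphosite mutant that behaves alike at both lengths would not settle it, because length may matter only once Prf1 is also impaired.

**3. What should she do before assigning a pathway?**

She should substitute all eighteen repeats at the endogenous locus and score all eight combinations of length, sites and Prf1 in biological replicates. At each length, with negligible background and single-mutant frequencies a and b, independence predicts a + b − ab and epistasis about max(a, b). These lie close together at low frequencies, so she must report uncertainty. The eighteen-repeat result governs the assignment. Epistasis there supports a shared pathway, however red the eight-repeat plates are.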